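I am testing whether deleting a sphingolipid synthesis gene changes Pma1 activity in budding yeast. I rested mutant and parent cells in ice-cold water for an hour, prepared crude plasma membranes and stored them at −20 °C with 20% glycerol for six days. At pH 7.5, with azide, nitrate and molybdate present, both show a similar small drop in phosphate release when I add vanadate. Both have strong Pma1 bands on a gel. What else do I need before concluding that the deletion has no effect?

You need to establish that either sample contains active Pma1. The water step starves cells of glucose, which lowers activity by about 80%. Frozen storage takes roughly half, glycerol notwithstanding, and the combination can put the pump below detection. Your vanadate response could be entirely oligomycin-sensitive background, which survives azide, nitrate and molybdate. The bands show only that the protein is there.

1. Regrow both strains in glucose, omit the water rest and assay on the day you prepare the membranes. This change matters most. The fresh parent sample will be your positive control.

2. Reserve portions for protein determination and gels before anything is frozen.

3. Give each preparation three sets of replicate wells, containing no inhibitor, 400 µM vanadate or 40 µM oligomycin. Include your stored samples as a pilot.

4. Estimate the yield as specific activity × mg protein × minutes. At a planning value of 100 nmol/min/mg, 10 µg incubated for 60 minutes at 30 °C releases 60 nmol. Expect a couple of nanomoles at most from Pma1 in the stored samples. Prepare 0–100 nmol standards, with several below 10.

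5. Calculate Pma1 activity as (uninhibited rate − vanadate rate) − (uninhibited rate − oligomycin rate). Confirm that neither strain has an oligomycin-resistant transporter variant, since its activity would be counted as Pma1.

6. Compare the strains using corrected rates from independent fresh preparations. Report any value within replicate scatter as undetectable. Extending the incubation is a poor remedy because background accumulates too.

The sizes of these losses rest on limited evidence from one lineage, and they do not distinguish freezing damage from time in storage. Purer membranes, storage at −80 °C or an assay near pH 6 may give more activity. To find out, split one preparation and measure it both fresh and thawed.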